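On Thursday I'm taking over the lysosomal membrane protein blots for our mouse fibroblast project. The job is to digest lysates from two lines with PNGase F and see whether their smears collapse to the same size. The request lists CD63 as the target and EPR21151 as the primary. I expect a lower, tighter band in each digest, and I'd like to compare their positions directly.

The shift comes from removing N-glycans, and I can read it as long as the product stays detectable. That fails for fibroblast LAMP-2 probed with GL2A7, where digestion blanks the lane, although labs' results differ and I would check it myself.

My target, though, is CD63 with EPR21151, and that signal survives PNGase F. I have no reason to shop for another antibody. I'll include my routine enzyme-free mocks and control glycoprotein, digest both lysates and compare the shifted bands as planned.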